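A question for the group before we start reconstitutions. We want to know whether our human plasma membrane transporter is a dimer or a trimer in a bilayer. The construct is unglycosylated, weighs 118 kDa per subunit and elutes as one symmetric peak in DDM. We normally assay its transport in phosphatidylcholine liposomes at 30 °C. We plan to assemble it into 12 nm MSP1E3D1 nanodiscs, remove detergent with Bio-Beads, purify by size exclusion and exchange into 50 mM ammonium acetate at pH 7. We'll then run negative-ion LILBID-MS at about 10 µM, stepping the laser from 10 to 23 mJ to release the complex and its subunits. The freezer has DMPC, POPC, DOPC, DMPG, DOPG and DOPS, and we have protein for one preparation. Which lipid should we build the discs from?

The transporter is known to work in phosphatidylcholine, so a PC is the natural choice unless something between assembly and detection rules it out.

On leaving DDM, the protein must enter a bilayer or aggregate. The symmetric peak suggests good starting material, although it does not establish the subunit count. DMPC forms discs readily, but its short chains make a thin membrane for a human plasma membrane protein, and its transition near 24 °C means it would gel during cold handling. Either could disturb subunit contacts. POPC and DOPC remain fluid and offer a more suitable thickness, with POPC closer to a typical mammalian lipid and less prone to oxidation. Bio-Beads can take up some lipid along with detergent, but that does not favour another headgroup.

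The disc could also exclude the larger oligomer. A 12 nm particle leaves roughly 10 nm of bilayer, which might be tight for a 354 kDa trimer, depending on how much of it lies in the membrane. None of the available lipids would solve that. Size exclusion should then remove aggregates and many empty discs, and PC discs normally tolerate ammonium acetate at pH 7.

At the laser, negative-ion detection might seem to call for PG or PS. However, the protein and scaffold carry their own ionisable groups, so anionic lipid is not required to observe them. Any gain in signal would be speculative, and would come with a wholly anionic bilayer in which transport has not been established.

After release, the complex may retain lipid and scaffold or break into subunits. A 236 kDa dimer with two scaffolds of about 30 kDa each and some 75 lipids would weigh about as much as a bare trimer. This ambiguity is possible with every lipid listed, and the planned laser ramp addresses it, because adducts should progressively fall away while protein peaks converge on multiples of 118 kDa.

Build the discs from POPC. Confidence in that choice is fairly high. With only one protein preparation, first rehearse the assembly and laser ramp on empty POPC discs, which will also identify the scaffold and lipid background.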